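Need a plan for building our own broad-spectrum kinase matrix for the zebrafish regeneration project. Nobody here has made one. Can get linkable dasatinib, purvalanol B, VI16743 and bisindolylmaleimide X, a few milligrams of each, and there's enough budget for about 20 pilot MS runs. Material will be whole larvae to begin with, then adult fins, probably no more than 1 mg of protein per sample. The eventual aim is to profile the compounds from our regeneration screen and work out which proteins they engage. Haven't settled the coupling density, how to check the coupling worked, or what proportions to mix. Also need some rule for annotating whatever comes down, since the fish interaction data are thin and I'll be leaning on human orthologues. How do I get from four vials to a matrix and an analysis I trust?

Couple each ligand separately at about 1 µmol per mL of settled beads, then start with equal volumes. Attach amines to NHS-Sepharose overnight in dry DMSO with triethylamine, then block with ethanolamine. Purvalanol B's free acid instead needs amino beads and carbodiimide. Check coupling by ligand loss from the supernatant using HPLC, since released NHS confounds simple absorbance readings.

Use 10 to 20 µL of beads per mg of deyolked larval protein. Spend twelve runs on duplicates of each resin, the mix and blank beads, dropping redundant resins. Spend four on duplicate DMSO and dasatinib competitions, and four on fins.

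Map orthologues through ZFIN or Ensembl, keeping duplicated paralogues separate. Call reproducibly competed kinases probable targets, their known human partners probably indirect, and other competed proteins unresolved. However, label co-enriched Brd2, Brd3 and Brd4 putative direct binders, even alongside Brd4's partner Cdk9, because ligands like VI16743 probably bind their bromodomains. That's unproven in fish, so check that the bromodomain inhibitor JQ1 displaces them. Confirm screen targets with dose responses.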